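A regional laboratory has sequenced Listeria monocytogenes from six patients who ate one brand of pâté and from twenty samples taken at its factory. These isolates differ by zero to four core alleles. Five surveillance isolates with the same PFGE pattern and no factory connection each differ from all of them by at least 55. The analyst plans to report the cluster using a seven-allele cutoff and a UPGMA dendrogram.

First compare the largest internal distance, W, with the smallest outsider distance, B. Changes accumulating within a factory generate W, while changes since the populations split generate B. After a recent split, B can fall below W, so cutoffs and UPGMA can admit outsiders, and membership needs a rooted neighbor-joining tree.

Here W is 4 and B is at least 55. UPGMA joins groups by average distance, so every internal join must precede any join with an outsider. Seven also lies safely within the gap. Report the cluster as planned, with routine whole-genome confirmation.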